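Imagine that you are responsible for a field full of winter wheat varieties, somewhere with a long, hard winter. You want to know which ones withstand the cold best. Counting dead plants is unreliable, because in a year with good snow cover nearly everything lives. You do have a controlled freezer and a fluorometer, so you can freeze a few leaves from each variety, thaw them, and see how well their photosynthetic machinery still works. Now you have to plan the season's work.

Most of you would collect the moment the plants had hardened, before the weather could spoil anything. You would get beautiful leaves and a weak prediction. Let them sit through weeks of real frost first. Go out near winter's end, before they start growing, and choose leaves with no visible injury. Perhaps the chloroplast membranes must freeze outdoors before they resemble the whole plant in tolerance, but nobody has proved that.

After your freeze and thaw, dark-adapt the leaves and record the fast fluorescence rise. Ask the software for trapping, electron transport and both reaction-center densities, all per cross section. High values point to hardy varieties.

How do you know you waited long enough? Plot each of those four against dissipation per cross section, with one point per variety. You want four downward slopes. If any slopes upward, come back later for fresh leaves. Notice that you needed no survival counts for that.

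The evidence here is narrow, and the timing may not suit mild regions, so freeze whole plants of your winners and watch them regrow.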